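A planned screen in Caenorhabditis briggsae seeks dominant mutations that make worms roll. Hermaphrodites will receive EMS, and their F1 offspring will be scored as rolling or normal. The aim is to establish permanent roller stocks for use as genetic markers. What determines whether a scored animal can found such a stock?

Rolling requires mutant body tissue, whereas inheritance requires a mutant germline. Damage to an adult's gametes may become a mutation only in part of the embryo, separating the two. Earlier damage has more germline divisions in which to become fixed before fertilization. It follows that younger parents should be safer. The outcome is known for dominant unc-17 suppressors in C. elegans, where most fertile candidates from treated adults fail to transmit and those from L1 to L3 parents nearly always succeed. Staging is cheap, so treat synchronized L1 to L3 briggsae, single the F1 rollers, and keep those with rolling progeny.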